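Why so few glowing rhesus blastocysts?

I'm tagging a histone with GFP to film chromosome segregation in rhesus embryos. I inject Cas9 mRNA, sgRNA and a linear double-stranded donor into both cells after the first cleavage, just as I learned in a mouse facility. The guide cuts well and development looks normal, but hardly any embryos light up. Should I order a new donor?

Change your timing first. The 2-cell benefit you know from mice seems to reverse in cynomolgus macaques, and four cells is worse again. Inject your zygotes as soon as both pronuclei appear. Then add 100 ng/µl CasRx mRNA with three or four POLQ guides, each at 50 ng/µl, to temporarily reduce the end joining that competes with donor-directed repair. Applying this to rhesus extrapolates from sparse evidence, so run your current timing alongside on sibling embryos and compare positive blastocysts per embryo injected.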